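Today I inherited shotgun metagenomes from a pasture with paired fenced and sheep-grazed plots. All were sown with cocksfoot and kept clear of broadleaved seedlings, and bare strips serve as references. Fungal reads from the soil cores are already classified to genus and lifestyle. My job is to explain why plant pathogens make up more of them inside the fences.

It is tempting to say that ungrazed cocksfoot offers more tissue to infect. Yet shotgun reads get their lifestyle labels just as amplicons do, so my total includes parasites of any plant in the plot. Clearing seedlings would have left the moss layer, and one fungus living there could account for the fence effect. The bare strips will not tell me its host, as they also lack the sward's shade and humidity.

I will calculate each genus's fenced-minus-grazed difference in mean share and divide it by the guild's difference. For the biggest contributors, I will check the read assignments and published host ranges. Then I will rerun the paired model without the top genus, and without specialists on other plants, keeping all the estimates for the report.

Should the effect rest on a moss specialist, I can only say that this fungus responded. Should it rest on cocksfoot pathogens, however few, tissue supply is worth testing. I have no direct evidence for moss involvement here, so I will request cover scores and separate moss and grass samples.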